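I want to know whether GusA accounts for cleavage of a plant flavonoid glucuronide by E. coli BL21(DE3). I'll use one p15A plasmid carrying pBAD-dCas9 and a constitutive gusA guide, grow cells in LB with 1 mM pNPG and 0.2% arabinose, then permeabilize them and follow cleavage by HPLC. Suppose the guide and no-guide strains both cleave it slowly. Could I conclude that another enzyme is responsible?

Both arms share an additive, and nothing shows what cells do without it. If a control has already travelled part of the way toward the treated state, the remaining gap understates the effect. In fruit flies, the inactivated tetanus toxin used as a control can itself slightly alter neuronal branching, possibly through residual activity, which could mask a subtle response to the active version.

Your control is shifted much further. Arabinose at 0.2% keeps GusA low despite pNPG, probably by catabolite repression. You would be comparing two GusA-poor cultures, and might dismiss the very enzyme that does the work.

Run the experiment without arabinose from the outset. In this construct, uninduced pBAD supplies enough dCas9 for a good guide to cut activity about 100-fold. Grow for three hours with 1 mM pNPG and no added sugar, then wash and permeabilize. Using pNPG as substrate, confirm that the control is roughly 100-fold above a culture grown without glucuronide, and that your guide removes most of this activity. Then compare flavonoid cleavage.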